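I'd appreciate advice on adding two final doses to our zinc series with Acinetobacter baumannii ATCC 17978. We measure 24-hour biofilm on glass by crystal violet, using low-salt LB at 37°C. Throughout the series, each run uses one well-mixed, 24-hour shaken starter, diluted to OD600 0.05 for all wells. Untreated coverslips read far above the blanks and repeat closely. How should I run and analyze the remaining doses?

Carry on with your existing protocol. Starter handling becomes a concern when biofilm is too thin to measure well, or when a comparison mixes shaken starters with static ones, which give much more biomass on glass at the same starting OD. Your untreated signal is already ample, and every well in a run shares one starter. Continuing to shake keeps the last doses comparable with the rest.

Grow the starter for 24 hours in the usual vessel, at the usual volume and speed. Mix it, dilute to 0.05, and divide the suspension between the two new doses and untreated controls. Include your normal blanks, and incubate and stain as before.

For each dose, calculate percentage inhibition as 100 × [1 − (treated − blank) ÷ (untreated − blank)], using the readings from that run. Perform as many independent runs as you did for the earlier doses, and summarize the variation between runs. Then add both points to the existing curve and interpret the differences as effects of the zinc treatment.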